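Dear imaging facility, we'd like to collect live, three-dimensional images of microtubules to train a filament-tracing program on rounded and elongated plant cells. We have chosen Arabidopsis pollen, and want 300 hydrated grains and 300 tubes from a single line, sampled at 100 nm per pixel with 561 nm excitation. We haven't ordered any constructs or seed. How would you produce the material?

Your images will be treated as the truth about two cell states, although they record only where a fluorescent proxy collects. A proxy that outlines a structure in one state can be spread through the cytoplasm in another, and annotators cannot trace what it leaves out.

If you ordered the standard marker, a tagged tubulin, grains would be the weak half of the set. Such fusions can give little but haze there, even when they work in tubes. They may assemble poorly or be masked by soluble protein, though neither has been demonstrated. Your program would be trained on grains marked empty that actually contain arrays. EB1 fusions can be just as uninformative.

We suggest the MAP4 microtubule-binding domain, which can label both stages. Build LAT52::mCherry-MBD, with the tag N-terminal, in pCAMBIA1300 and transform wild-type plants. Although the brightest line will be tempting for tracing, choose a moderate one, since the domain can bundle microtubules. Make it homozygous and verify that germination, tube growth and fertility are unaffected.

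Other groups have had mixed results with pollen markers, so bring us a small trial batch first, together with wild-type pollen for anti-β-tubulin staining. Expect approximate agreement, as the domain may favour some microtubules. We'll start the full collection when both grains and tubes show filaments without more bundling than the stained controls.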